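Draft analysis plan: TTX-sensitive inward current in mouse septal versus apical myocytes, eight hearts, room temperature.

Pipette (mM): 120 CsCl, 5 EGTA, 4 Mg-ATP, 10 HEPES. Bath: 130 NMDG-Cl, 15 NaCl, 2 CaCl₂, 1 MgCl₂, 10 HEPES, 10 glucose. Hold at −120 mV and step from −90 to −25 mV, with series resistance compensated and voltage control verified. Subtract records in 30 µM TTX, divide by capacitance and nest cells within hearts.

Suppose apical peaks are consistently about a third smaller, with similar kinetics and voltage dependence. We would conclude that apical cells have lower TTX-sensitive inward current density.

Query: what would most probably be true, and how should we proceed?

Does 30 µM TTX block enough current? The main cardiac sodium channel is relatively resistant, with half block in the low micromolar range. This dose should still remove most of its current. A small unblocked remainder is unlikely to create a regional gap of one third.

Could calcium current contaminate the peaks? Some L-type current may activate near −25 mV. But it should be present in both records and largely subtract out. Internal cesium and the absence of potassium suppress potassium currents. Might some calcium pass through TTX-sensitive channels in low sodium? Any such contribution should be small, and it would still count as TTX-sensitive inward current.

What about clamp error? Low sodium and room temperature keep the current manageable. Series resistance is compensated, and voltage control is verified. Similar kinetics and voltage dependence give further reassurance. The pipette lists no sodium, so the reversal potential is poorly defined. Yet both groups are dialyzed alike, and the steps stay far below reversal.

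Could apical channels simply be more inactivated? Holding at −120 mV should make nearly all of them available. Matching voltage dependence also argues against that explanation.

Could cell size or one unusual heart explain it? Dividing by capacitance accounts for membrane area. Nesting cells within eight hearts avoids treating them as independent animals, and the difference is consistent.

Does the conclusion reach beyond the measurement? No. It claims a lower current density without naming an isoform or asserting fewer channels.

Most probably, apical cells really do have about a third less TTX-sensitive inward current density under these conditions. I am quite confident in that reading. Proceed with the planned analysis and report that conclusion.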